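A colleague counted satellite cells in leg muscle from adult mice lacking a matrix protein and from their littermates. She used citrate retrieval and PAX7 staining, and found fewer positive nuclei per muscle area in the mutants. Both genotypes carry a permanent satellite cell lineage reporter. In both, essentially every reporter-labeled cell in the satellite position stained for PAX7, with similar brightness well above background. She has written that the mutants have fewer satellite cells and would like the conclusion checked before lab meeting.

Her conclusion is sound, and she can keep her staining protocol.

A drop in stained cells can mislead when a mutation reduces the amount of marker in each cell, as may happen after deleting one of the marker's upstream regulators. Surviving cells then slip below the detection threshold while the littermates still stain brightly. If that were happening here, the mutant muscle would contain reporter-labeled satellite cells with faint or undetectable PAX7.

Her sections already settle this. The reporter identifies cells regardless of how much PAX7 they now make, and essentially all of those cells stain well in both genotypes. The antibody is therefore finding the mutant cells that are there, and she has no reason to try other retrieval or permeabilization treatments.

She should finish the analysis as usual, counting matched regions blind to genotype, dividing by muscle area and averaging the sections to obtain one value per mouse. She can then present the difference, with its confidence interval, as a lower density of satellite cells.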